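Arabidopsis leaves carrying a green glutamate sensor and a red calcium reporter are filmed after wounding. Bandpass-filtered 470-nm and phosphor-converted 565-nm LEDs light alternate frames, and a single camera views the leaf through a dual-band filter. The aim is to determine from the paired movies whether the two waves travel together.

The usual correction subtracts scaled red frames from green frames, assuming without proof that the red frames are pure. Yet the 565-nm LED also emits near 425 nm, which its bandpass may transmit. Violet excites the green sensor, and the camera accepts both colors, so F565 = red + kV × green, where V is leaked violet and k is a setup-dependent constant.

Purity requires V ≈ 0, so add a 450-nm longpass to that LED before unmixing. Compare green-only samples with and without it. If dimming exceeds ordinary filter loss, refilm the affected experiments.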